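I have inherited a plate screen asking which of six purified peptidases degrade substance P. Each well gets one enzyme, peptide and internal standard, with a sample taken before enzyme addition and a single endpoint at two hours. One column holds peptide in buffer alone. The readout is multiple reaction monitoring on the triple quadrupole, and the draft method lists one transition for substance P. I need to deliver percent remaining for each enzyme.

That transition will miss peptide whose methionine has oxidized, so an enzyme that cuts nothing could appear to consume nearly half. The buffer column is no dependable correction, since each preparation might promote oxidation differently.

I'll scan starting and endpoint samples, then add transitions for the oxidized forms, raising the precursor by 15.999/z per oxygen and shifting product ions that retain the modified residue. After correcting responses against an oxidized standard, I'll add all full-length areas in each well and divide by the internal standard. Percent uncleaved is 100 times the final ratio over the initial one.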